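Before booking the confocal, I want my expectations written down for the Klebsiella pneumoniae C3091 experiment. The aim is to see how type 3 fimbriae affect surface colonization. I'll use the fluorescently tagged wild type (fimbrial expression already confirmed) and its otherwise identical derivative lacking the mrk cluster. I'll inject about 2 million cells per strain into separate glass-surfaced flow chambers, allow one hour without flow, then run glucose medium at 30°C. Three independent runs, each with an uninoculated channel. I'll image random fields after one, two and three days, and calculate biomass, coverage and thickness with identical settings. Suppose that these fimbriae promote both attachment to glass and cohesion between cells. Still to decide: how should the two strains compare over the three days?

I expect the first difference to arise when flow starts. Fimbriated cells should stay on the glass while more mutant cells wash away. Cohesion should then widen the gap, because wild-type daughters remain together while mutant daughters are more readily shed.

Could the deletion act through neighboring genes? Regulators of cyclic di-GMP signaling and fimbrial expression lie beside the mrk structural cluster, so I can't call that impossible. However, their main relevant output is the fimbriae already missing. A polar effect would need a large, separate influence on biofilm formation to rival losing both attachment and cohesion, and nothing here suggests one. Complementation would strengthen the attribution without altering my prediction.

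I also wonder whether other adhesins or capsule could let the mutant catch up. They may support some patches, but continuous flow keeps removing poorly attached cells, so full compensation seems unlikely.

I would write down that the wild type will exceed the mutant in biomass, coverage and average thickness on all three days. It should form microcolonies by day one, expanding and merging into a thicker biofilm over days two and three, although coverage may plateau or patches slough. The mutant should remain sparse and thin, with single cells and small clusters, and the uninoculated channels should stay empty.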